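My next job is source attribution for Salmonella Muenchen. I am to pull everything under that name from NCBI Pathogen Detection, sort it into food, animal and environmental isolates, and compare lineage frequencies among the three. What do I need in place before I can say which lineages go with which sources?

I need my own SeqSero2 calls first. That feels redundant when NCBI uses the same program, but something like one in twenty of these assemblies will type differently, generally as Valdosta, for reasons still unexplained. If those concentrate in one source, I could mistake them for a source-specific Muenchen lineage.

So I'll retype reads and assemblies, screen disagreements for mixed samples, and put the unmixed ones in antigen gene and genome trees with references for both serovars before renaming any. Only genomes confirmed by both runs go into my first comparison.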